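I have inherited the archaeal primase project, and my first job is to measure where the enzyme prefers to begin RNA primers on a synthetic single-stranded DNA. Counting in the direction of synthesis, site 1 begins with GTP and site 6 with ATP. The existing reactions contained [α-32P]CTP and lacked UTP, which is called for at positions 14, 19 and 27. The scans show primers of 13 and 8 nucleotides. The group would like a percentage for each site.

I should find out how much of the 13-mer begins with ATP before giving anyone a percentage. Primase might pass position 14 by inserting a wrong base or picking up stray UTP. A primer from site 6 would then halt at 19 and look just like one from site 1. That could explain any amount of the band, including all of it.

1. I write out stop minus start. Site 1 gives 13, 18 and 26, while site 6 gives 8, 13 and 21. The overlap is at 13.

2. I will add a lane with all four nucleotides. Short products indifferent to UTP are probably abortive. Anything above 13 without UTP shows leakage, though seeing nothing there won't clear the assay.

3. The decisive reactions get either [γ-32P]ATP or [γ-32P]GTP, with no phosphatase afterward. Only the first nucleotide keeps its γ phosphate, so ATP label in the 13-mer identifies read-through. GTP label there would still allow a mixture. Inactive primase will control for label transfer by a kinase.

4. From the ATP lane I take r, the 13-mer signal divided by the 8-mer signal. From an otherwise identical body-labeled lane I take L, the 13-mer signal, and S, the 8-mer signal per labeled phosphate. Site 6 made D = S(1 + r), and site 1 made U = (L − rSn)/m, where n and m count labeled phosphates in the read-through and site 1 products. Site 1's share is U/(U + D), assuming similar turnover and negligible further leakage.

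5. I will also try cleaner nucleotides and briefer reactions, which should tend to shrink a read-through band. I have no leak rate for this enzyme, so I must measure it.

A blank GTP lane would not prove that site 1 is never used. It might need enough GTP to swamp the tracer, or a cellular partner. Until I have end-label data, my answer runs from zero to the apparent share.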